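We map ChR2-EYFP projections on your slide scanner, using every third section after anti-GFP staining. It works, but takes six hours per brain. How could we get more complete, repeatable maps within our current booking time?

I would scan every section in your series quickly at low magnification, then spend the remaining time on terminal fields. Try this on one previously scanned brain:

- Acquire the overview at 10x in a single plane, using only GFP and a short DAPI exposure. This needs about a quarter as many tiles as 20x.
- Outline the tissue tightly, use about 10% tile overlap, and build a focus map on DAPI instead of focusing at every tile.
- Rescan a fixed list of targets, plus anything new in the overview, at 20x. Add three to five planes about 2 to 3 µm apart only where needed.
- Save one exposure profile, stain brains in balanced batches, and include a reference section in each batch.
- Register offline to the Allen atlas with ABBA, assuming these are mice, and measure labeled area fraction in QuPath using one classifier.

Compare the pilot with your original scan, especially in the faintest known target. If 10x loses thin axons, try single-plane 20x with 2 × 2 binning and shorter exposures.

Every third section is usually enough for large regions, so use the time saved for intervening sections through small nuclei. Where you need to distinguish boutons from passing fibers, take a few confocal stacks. It is also worth asking whether unattended overnight runs are allowed.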